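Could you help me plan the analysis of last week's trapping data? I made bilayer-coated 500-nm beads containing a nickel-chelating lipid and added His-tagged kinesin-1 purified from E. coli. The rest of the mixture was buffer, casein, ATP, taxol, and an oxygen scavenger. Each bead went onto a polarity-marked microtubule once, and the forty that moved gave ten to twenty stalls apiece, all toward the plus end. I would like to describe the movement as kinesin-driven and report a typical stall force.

Go straight to measuring the stalls you have, and attribute them to kinesin. It is the only motor you supplied, and bacterial expression brings no dynein along with it.

One-way records need more care when beads have been exposed to tissue extract or a motor mixture. An opposing motor can then sit out of the microtubule's reach, and finding it requires lifting the bead, letting it tumble untrapped, and putting it back. Your mixture has no source of an opposing motor, so that work would add nothing to your conclusion.

I would proceed in this order.

1. Confirm the detector calibration and trap stiffness for this bead size at your working height. Any error there passes directly into the forces.
2. Set the zero position for each trace from intervals when the bead was unattached, and measure displacement along the microtubule axis.
3. Choose one definition of a stall, with a minimum plateau duration and a maximum residual speed. Apply it to every trace, excluding runs that detach while still advancing or leave the calibrated range.
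4. Multiply each plateau displacement by the stiffness to obtain the force.
5. Plot the forces bead by bead. A single kinesin-1 usually stalls at around 5 to 7 pN, so substantially higher plateaus may reflect several kinesins pulling together.
6. Take the median for each bead, then summarize those forty values with a confidence interval. State the numbers of beads and stalls separately, and say how many tested beads never moved.

In the write-up, give the motor concentration, bead diameter, and stall criteria. You can say that the motile beads showed plus-directed, kinesin-driven movement, and present the force as typical of active beads at this motor loading.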